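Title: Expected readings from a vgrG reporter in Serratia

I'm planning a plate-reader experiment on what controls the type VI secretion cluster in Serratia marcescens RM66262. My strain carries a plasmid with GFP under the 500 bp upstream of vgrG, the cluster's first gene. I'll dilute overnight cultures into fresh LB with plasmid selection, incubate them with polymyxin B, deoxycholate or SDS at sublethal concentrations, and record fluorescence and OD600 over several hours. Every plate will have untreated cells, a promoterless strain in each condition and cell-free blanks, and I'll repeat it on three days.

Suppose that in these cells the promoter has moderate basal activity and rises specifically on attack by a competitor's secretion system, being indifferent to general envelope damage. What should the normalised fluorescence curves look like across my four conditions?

I picture one of these cells leaving the overnight culture with some GFP already inside. In fresh LB it lags, starts dividing and dilutes that store while making more at the basal rate. If polymyxin B, deoxycholate or SDS is present, its envelope is stressed and it mounts the usual defences, but by the stated assumption this promoter ignores that. The cell remains alive and making protein while it is read.

Could its neighbours supply the real trigger? They have secretion systems too, but they are immune siblings, and suspension in broth gives little of the sustained contact needed for attack. There is no competitor in any well, so I see no reason for induction.

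I also wonder whether the treatments could shift the ratio without regulating the promoter. A cell that grows more slowly dilutes stable GFP more slowly, while detergents can alter turbidity or background fluorescence. To mimic a convincing twofold induction, though, I would need something like a halved growth rate with GFP synthesis maintained, or a large optical error. Serratia is intrinsically resistant to polymyxin and quite tolerant of these detergents, so at sublethal doses I expect modest effects. The OD curves would reveal substantial slowing, and the blanks and promoterless strain in each condition cover the background.

So I expect four essentially overlapping curves of background-corrected fluorescence per OD600, all clearly above the promoterless strain, with treated-to-untreated ratios near 1. They need not be horizontal: they may be noisy at low OD, dip as the overnight GFP is diluted and drift upward as growth slows, but they should do so together. If a treatment delays growth, I would compare at matched OD. None of the three agents should give a sustained rise above the untreated cells.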